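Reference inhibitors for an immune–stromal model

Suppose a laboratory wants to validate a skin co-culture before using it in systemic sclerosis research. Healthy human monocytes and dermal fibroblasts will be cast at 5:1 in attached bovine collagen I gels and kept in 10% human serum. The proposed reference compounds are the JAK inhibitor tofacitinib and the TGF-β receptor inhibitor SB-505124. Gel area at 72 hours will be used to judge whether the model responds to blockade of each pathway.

A contraction reading arises as fibroblasts, stimulated by monocytes, pull on collagen over three days. The final area sums up that whole period, and it depends on when an inhibitor entered the well.

The two reference compounds need opposite schedules. Tofacitinib at 1 µM strongly inhibits contraction when added at 24 hours, yet gels given it at the start still contract strongly. SB-505124 at 5 µM reduces contraction when added immediately, but not when added a day later. Dosing both at setup would therefore make a JAK-responsive model look unresponsive. Why early tofacitinib fails is unsettled. It might wear off, or it might change how the monocytes differentiate.

For validation, give each compound at 0 hours in one set of gels and at 24 hours in another, with matching vehicle controls. Check viability, and confirm phospho-STAT3 suppression before accepting any negative tofacitinib result. Repeat both timings when moving to patient cells, where the pattern may differ.

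For routine reference wells in the healthy model, add SB-505124 at the start and tofacitinib at 24 hours.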